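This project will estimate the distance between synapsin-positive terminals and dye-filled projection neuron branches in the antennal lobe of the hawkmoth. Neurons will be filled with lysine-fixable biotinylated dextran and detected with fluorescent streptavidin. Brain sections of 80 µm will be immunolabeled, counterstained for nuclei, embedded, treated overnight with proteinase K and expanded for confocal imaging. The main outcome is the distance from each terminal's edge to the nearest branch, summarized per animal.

Edge positions depend on adequate signal. A single staining may not provide it, because fluorophores are lost during embedding and proteolysis and then diluted by swelling. Since digested tissue can still bind antibodies, we will schedule at least four days for relabeling before expansion. Gels will be washed free of protease in PBS, incubated in anti-synapsin (1:50), washed, incubated in secondary (1:250) and washed again. Each incubation will last two days at 4 °C.

Existing support is qualitative and from another insect, so a pilot will fix the protocol for all animals. Sections of one brain will receive the initial staining only, an additional secondary, or both antibodies again. A further section will never receive primary. We will compare background-subtracted mean intensity × E³ at fixed settings and depths, where E is the specimen's expanded-to-unexpanded ratio of mean nuclear diameter, from ten nuclei of one type per section. Relabeling will be retained unless it adds only background or proves unnecessary.

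Distances will be divided by E and analyzed only at depths with uniform labeling.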